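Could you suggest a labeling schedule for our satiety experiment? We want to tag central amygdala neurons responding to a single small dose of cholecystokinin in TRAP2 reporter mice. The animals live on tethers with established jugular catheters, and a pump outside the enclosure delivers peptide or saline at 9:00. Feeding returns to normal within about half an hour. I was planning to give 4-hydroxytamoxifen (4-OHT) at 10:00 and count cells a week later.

The thing to ask with this region is whether giving the stimulus activates it too. When a mouse is restrained and injected with something long-lasting, such as formalin, postponing 4-OHT to around five hours lets the handling response subside while the wanted activity continues. Your pump delivers the peptide without restraint or puncture, and its effect is short. A long wait would only let your signal fade, so keep 10:00.

Begin with five days of habituation to the handler and to pump operation. Keep the animals individually housed for at least three days before labeling and one day afterward. Complete any catheter work well ahead, because general anesthesia on the labeling day would activate amygdala neurons.

On the day, dissolve fresh 4-OHT to 5 mg/mL in a final vehicle of saline with 5% DMSO and 5% Tween-80. Run peptide and saline infusions at the same volume, rate and temperature, leaving the enclosures closed. An hour later, inject 50 mg/kg intraperitoneally, which is 0.25 mL for a 25 g mouse. Handle both groups identically for this injection, so that its contribution to background is shared. A few tethered mice given only 4-OHT will show you that background directly.

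Once the reporter has accumulated, take sections at equivalent rostrocaudal positions and count the capsular, lateral and medial divisions separately in each hemisphere. Measure primary visual cortex as well. Provided the peptide has not changed labeling there, express each amygdala density as a ratio to that mouse's cortical density.

Finally, test whether the ratios are higher with peptide than with saline, counting each animal as one replicate. You can interpret an increase in the usual way, as recruitment during the acute response to cholecystokinin.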